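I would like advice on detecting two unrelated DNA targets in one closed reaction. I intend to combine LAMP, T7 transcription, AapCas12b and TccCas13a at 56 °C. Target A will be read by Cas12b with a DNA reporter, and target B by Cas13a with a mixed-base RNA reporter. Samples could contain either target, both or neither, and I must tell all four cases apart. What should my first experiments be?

The cases most at risk of confusion are A alone and A with B. Activated AapCas12b cleaves many RNA reporters, including the mixed-base kind, so A can turn on both colours. The same pair also runs cleanly in some laboratories, which is why you should test before redesigning.

Prepare the entire mixture three times, adding A at 1 ng/µL, B at 1 ng/µL, or no target. If A raises the RNA channel above the blank, run it again with Cas13a left out. Loss of the signal sends you looking for contamination or unintended Cas13a activation. A signal that survives points to Cas12b.

For a surviving signal, use poly(T) with AapCas12b, and detect B with HheCas13a and poly(U). Each enzyme then cleaves only its own reporter. HheCas13a does not always perform in one pot, so screen primers and guides, verify its signal and rerun the three reactions.

Recheck after any change of buffer, temperature or Cas12 enzyme. Keep your present design if each target lights one channel, and switch if Cas12b lights both.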